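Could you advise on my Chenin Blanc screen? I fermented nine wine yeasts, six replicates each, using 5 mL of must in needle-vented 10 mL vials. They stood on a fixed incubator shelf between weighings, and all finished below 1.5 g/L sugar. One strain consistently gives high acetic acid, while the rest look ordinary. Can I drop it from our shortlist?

Blaming aeration would wrongly excuse this strain. That concern arises when such vials are shaken: replicates scatter, and acetic acid usually falls at 5 mL but soars, along with acetaldehyde, at 3 mL, despite normal mean CO2 curves. Yours stood still with 5 mL, the most repeatable of these arrangements.

Run your usual analysis of variance with Tukey comparisons, and drop the strain if its excess holds. Laboratories differ on vial performance, so check your repeatability too, using 100 × standard deviation / mean within each strain.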